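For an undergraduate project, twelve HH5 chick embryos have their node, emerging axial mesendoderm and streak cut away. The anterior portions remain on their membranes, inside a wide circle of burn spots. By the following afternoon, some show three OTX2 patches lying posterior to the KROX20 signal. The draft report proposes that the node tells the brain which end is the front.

**1. Does the staining justify that proposal?** No. Left apart and loosely confined, the neural halves fold separately, collide and push backwards through the opening. Movement alone can reverse the markers.

**2. How should the experiment be repeated?** Remove yolk and saline, bring the sides into contact with an eyelash knife, and make 250°C membrane burns close around the whole explant. Confirm contact before incubation.

**3. What should follow?** Expect a healed midline with OTX2 ahead of KROX20. Reliability has not been quantified, so investigate any remaining reversals with time-lapse imaging.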